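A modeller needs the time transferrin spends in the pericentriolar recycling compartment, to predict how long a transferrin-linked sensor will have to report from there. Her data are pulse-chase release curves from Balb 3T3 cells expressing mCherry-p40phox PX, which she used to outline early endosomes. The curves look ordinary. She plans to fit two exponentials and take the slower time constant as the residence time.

Start with what generates the signal. Retained transferrin is approximately T = E + R, the early and recycling endosome pools. During the chase,

dT/dt = −(aE + bR),

where a and b are their exit rate constants. Only the sum is observed, so R can vanish unnoticed if direct exit makes up the difference.

Supplying R requires PI3P, which expressed PX sequesters. As with Vps34 inhibition, Rab11a can scatter and the central compartment disappear while release stays normal. Her time constant could therefore describe early endosomes, even in dim cells.

R needs a spatial measurement. Load transferrin for 45 minutes, stain Rab11a and γ-tubulin, and look for a centrosomal cluster in confocal stacks. After background subtraction, calculate

M = transferrin intensity in Rab11a-positive voxels / total transferrin intensity.

Expect roughly 0.4 normally. Plot M against probe brightness alongside untransfected, mCherry-only and non-binding R57Q controls, since very weak expression remains untested. Then estimate residence time by following central transferrin in probe-free cells, accounting for continued arrival from early endosomes.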